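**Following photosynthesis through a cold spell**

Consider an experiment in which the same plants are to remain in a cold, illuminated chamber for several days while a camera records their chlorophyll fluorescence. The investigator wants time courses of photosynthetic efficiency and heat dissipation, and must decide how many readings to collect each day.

The sampling interval is part of the treatment. Every reading exposes leaves to a saturating pulse, and some protocols also interrupt the light. For chilled Arabidopsis, measuring more than once an hour is reported to be substantially inhibitory, although the evidence is preliminary and the mechanism unknown. An interval chosen solely for temporal detail thus risks confusing the response to observation with the response to cold.

A sound design starts with hourly daytime readings and includes a matched reference group. These plants share the cold and light but receive none of the daytime pulses or dark periods. Both groups must run concurrently, because ΦPSII and Fv/Fm differ between successive runs of one chamber. They are compared on predawn Fv/Fm, final ΦPSII and growth.

Hourly sampling is not proven harmless, and the tolerance of other species is unsettled, so the reference group belongs in either case. Where measured plants underperform, try lengthening the interval and test again. Shorten it only when the faster schedule leaves plants performing as well as the reference group.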